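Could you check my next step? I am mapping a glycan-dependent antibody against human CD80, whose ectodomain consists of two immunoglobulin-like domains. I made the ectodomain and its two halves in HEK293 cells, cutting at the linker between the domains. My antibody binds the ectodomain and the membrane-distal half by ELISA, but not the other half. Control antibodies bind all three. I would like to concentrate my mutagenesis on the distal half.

Go ahead with the distal half. A negative fragment calls for further splitting when it contains smaller domains that might bind on their own. Each of your halves is already one domain, so you have tested them all.

Mutate every N-linked site in the distal domain separately, whatever its glycan class, and express each titration area as a fraction of wild type. Carry the mutations that weaken binding into the ectodomain, individually and together, and compare the construct lacking that domain. Name a contact only if the intact protein agrees.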